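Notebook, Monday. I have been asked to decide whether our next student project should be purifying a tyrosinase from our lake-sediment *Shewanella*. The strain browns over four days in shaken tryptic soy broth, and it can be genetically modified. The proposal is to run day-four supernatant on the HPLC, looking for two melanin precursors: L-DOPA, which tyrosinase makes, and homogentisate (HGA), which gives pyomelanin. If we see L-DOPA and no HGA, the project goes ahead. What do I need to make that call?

The usual approach is to test the darkest culture, but its precursor could be gone by then. *Aeromonas media* WS, shaken in LB at 30°C, has its most HGA at about one day and none detectable at two, yet darkens until three. If our strain does likewise, I could send a student after the wrong enzyme. L-DOPA would not protect me, since even unpigmented *Aeromonas* cultures can contain it.

So I need samples from before the browning onwards.

1. I will sample every 8 hours until full darkness, spin at 16,000 × g for 10 minutes, and note the supernatant's absorbance at 400 nm.
2. I will immediately add 100 µL of glacial acetic acid per mL, spin again, and freeze at −20°C.
3. I will thaw the first coloured sample and the final one, dilute them threefold in 10 mM acetic acid, and filter at 0.45 µm.
4. I will inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm), running 90% 10 mM acetic acid and 10% methanol at 1 mL/min and reading at 290 nm. I will include an HGA standard and a sample spiked before preparation.
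5. If only the early tube has HGA, I will locate the peak using the stored series. If the final tube has it, late sampling suffices. If neither does, I will verify spike recovery and run the others.
6. I will delete and restore *hppD*, the gene for the HGA-forming enzyme, to see whether HGA and colour leave and return together.

My benchmate asks, "Are you sure the first brown tube will catch it?"

No, I am not. That cue comes from *Aeromonas*, and our peak could fall elsewhere, which is why I am keeping every tube. I will start the series tomorrow and hold the tyrosinase project until the *hppD* result is in.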